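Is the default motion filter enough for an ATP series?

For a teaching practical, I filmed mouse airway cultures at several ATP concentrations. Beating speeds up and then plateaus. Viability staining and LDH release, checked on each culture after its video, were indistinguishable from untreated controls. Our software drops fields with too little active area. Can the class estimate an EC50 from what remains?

Best answer: Most people would apply the area filter, confirm beating by eye and fit a sigmoid, and that is right here. The approach becomes unreliable when some doses kill the tissue. Area and frequency share one pixel signal, so both can look convincing in a largely dead culture, and only independent health assays can settle which cultures belong in the fits. Your staining and LDH measurements already show survival at every concentration. Have the class average the accepted fields per culture, fit frequency against log concentration and report the EC50.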